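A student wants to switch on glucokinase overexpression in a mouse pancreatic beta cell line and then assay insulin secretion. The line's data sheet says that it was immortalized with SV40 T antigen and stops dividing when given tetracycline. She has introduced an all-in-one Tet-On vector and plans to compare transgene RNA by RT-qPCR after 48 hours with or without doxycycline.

**1. Should she expect the usual 10-100-fold induction?**

Probably not. Arrest in tetracycline suggests that the Tet-Off activator tTA drives T antigen, which she should confirm from the line's derivation. Resident tTA would also drive her vector without doxycycline. Adding the drug would merely exchange tTA for rtTA, so expression should start high and change little. This is inferred from the mechanism and needs testing in her line.

**2. Which measurements would settle it?**

She should give parental cells a Tet-responsive reporter lacking rtTA. A strong signal that falls with doxycycline indicates tTA. For her own vector, she should calculate ΔCt = transgene Ct − reference Ct and induction = 2^(untreated ΔCt − treated ΔCt). A value near one with plentiful baseline transcript suggests that the promoter was already on.

**3. How should she proceed if tTA is active?**

She should time expression with a cumate switch or transient transfection, or choose beta cells without tTA. Her original design would probably compare dividing and arrested cultures that both overexpress glucokinase.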